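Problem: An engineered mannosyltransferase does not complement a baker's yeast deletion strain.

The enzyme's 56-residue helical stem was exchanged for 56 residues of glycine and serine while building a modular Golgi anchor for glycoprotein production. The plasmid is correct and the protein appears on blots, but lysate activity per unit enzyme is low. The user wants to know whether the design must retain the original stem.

The swap kept the residue count but replaced a helix with a chain that can stretch more than twice as far. The linker may simply be too long, and a minimal one may be too short.

Build versions with about 30 and 4 residues, and assay them beside the existing construct and wild type. The intermediate can preserve activity that the full count loses, although no optimum is established. Decide from whichever works best. Any full rescue makes the original sequence dispensable for activity in these conditions. Otherwise, try lengths near your best performer.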